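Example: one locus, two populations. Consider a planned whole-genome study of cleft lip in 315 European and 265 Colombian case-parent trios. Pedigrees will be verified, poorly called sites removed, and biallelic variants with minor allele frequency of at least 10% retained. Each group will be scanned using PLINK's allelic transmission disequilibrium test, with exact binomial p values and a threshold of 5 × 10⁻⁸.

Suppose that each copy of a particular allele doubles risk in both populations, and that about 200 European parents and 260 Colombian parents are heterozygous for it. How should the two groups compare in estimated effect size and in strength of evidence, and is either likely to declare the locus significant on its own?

The test counts transmissions from heterozygous parents, so their ratio estimates the effect and their number sets the precision. An allele that doubles risk is transmitted two-thirds of the time, giving about 133:67 in Europeans and 173:87 in Colombians. Both estimates should therefore be near 2, but the Colombians should provide stronger evidence despite having fewer trios, with p roughly 1 × 10⁻⁷ against 4 × 10⁻⁶.

Both expected counts miss the threshold, the Colombian one narrowly. Allowing for sampling variation, the chance of significance is roughly 45% in Colombians and 20% in Europeans. Neither can be relied on alone, whereas combining them would almost certainly detect the locus.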